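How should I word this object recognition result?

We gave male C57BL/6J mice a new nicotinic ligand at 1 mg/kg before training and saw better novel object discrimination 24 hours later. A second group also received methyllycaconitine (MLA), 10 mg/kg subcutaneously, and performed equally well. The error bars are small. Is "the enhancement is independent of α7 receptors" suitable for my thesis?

Matching groups can arise because α7 is irrelevant or because too little antagonist reached the brain. Your MLA dose may leave over 80% of brain α7 receptors free. With competitive occupancy f, the agonist concentration needed rises by 1/(1 − f), here only around 1.2-fold. Small error bars cannot rescue so weak a challenge.

For now, write: "The enhancement persisted after MLA, but central blockade was unverified, so α7 involvement remains possible."

Then repeat with NS-6740, which can approach 98% occupancy, roughly a 50-fold shift. First confirm that it suppresses your ligand's α7 currents, and screen it against the ligand's other targets. Inject 10 mg/kg subcutaneously 10 minutes before a low, dependable ligand dose and 40 minutes before training. Show that it blocks a reference α7 agonist while leaving memory and exploration alone when given by itself.

The low MLA estimate rests on thin evidence, and some labs do get blockade. Check your own conditions with forebrain radioligand binding in separate mice: percent occupancy is 100 × (1 − treated/vehicle specific binding).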